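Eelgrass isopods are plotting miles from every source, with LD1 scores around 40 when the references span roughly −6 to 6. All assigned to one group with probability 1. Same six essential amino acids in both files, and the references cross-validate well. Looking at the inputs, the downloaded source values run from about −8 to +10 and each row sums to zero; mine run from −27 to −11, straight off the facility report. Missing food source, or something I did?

It's almost certainly a preprocessing mismatch. The source values have been mean-centred within each sample, which is why every row sums to zero, while yours are still δ13C values relative to VPDB. The model reads that offset as an enormous biological difference. The probability of 1 only means that one group is the least distant, because LDA must choose among the groups it knows.

For each isopod, subtract its mean across the six amino acids from each of its six values. In R, that's iso_centred <- iso[, aa] - rowMeans(iso[, aa]), where aa lists the six column names in the training order. Avoid scale(), which centres columns. Check that the rows now sum to zero, then predict again with the same model. If you get a collinearity warning when fitting, drop the same amino acid from both files after centring, since the sixth is redundant.

I'd expect the scores to land in or near the reference range. If they remain far out, compare the centred values with the sources one amino acid at a time. A large discrepancy in two suggests swapped columns. A consistent shift across all the isopods could be a laboratory difference, so confirm that the facility corrected for the carbon added during derivatisation, which centring won't remove because it differs among amino acids. Running a shared reference material, or a few local producers at your facility, is the best check on comparability.

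Only then would I consider a missing source. For eelgrass isopods, make sure the library covers epiphytic diatoms, macroalgae, eelgrass itself and bacteria associated with detritus. Animals plotting between groups may simply have mixed diets, and LDA probabilities aren't diet proportions, so use a mixing model such as MixSIAR on the centred values if you want contributions.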